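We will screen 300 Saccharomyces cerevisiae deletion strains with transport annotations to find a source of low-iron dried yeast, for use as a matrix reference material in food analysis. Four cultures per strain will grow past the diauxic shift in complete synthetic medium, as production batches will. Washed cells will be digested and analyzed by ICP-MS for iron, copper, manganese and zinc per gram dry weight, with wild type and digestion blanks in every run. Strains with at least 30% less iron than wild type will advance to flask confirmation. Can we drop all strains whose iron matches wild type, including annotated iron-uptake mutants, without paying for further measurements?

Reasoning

The product needs low total iron per gram of dried yeast, and that is what the screen measures. So I am looking for a way that a useful strain could falsely read like wild type.

The medium does more than feed the cells. Its iron and phosphate can form poorly soluble deposits that associate with cell walls and survive washing, so an uptake mutant could be starved inside yet show ordinary total iron. That would matter for assigning transporter function. Here, though, the walls go into the dried material too, and their iron counts just as much. Likewise, a mutant that compensates through another uptake route really does contain the iron measured, whatever its annotation says.

Growth phase could change the ranking, since a deficit during exponential growth may disappear later. But the screen uses the production medium and harvest stage, so such a transient deficit would be of no use. Washing and digestion can add iron as well as prepare the sample, although the blanks should expose contaminated acids or vessels, and wild type in every run tracks shared handling and drift. Argon oxide interferes with iron 56, but routine collision cell operation deals with that, and a large residual background would show in the blanks.

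Four cultures should ordinarily separate a 30% reduction from no change. An occasional borderline strain may be lost, which matters little when the aim is to find one good source, and flask confirmation will catch false positives.

I am fairly confident that nothing here justifies further measurements. Yes, drop the strains that match wild type, including the annotated iron-uptake mutants, and advance the low-iron candidates as planned.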